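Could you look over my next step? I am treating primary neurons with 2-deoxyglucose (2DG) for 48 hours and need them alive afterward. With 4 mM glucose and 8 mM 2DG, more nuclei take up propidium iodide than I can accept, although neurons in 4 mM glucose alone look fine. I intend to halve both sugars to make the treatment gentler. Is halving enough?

Halving will probably kill more neurons. At a fixed 1:2 ratio, survival worsens as glucose falls, even at levels tolerated without inhibitor. Go upward instead. Compare 10/20 mM glucose/2DG with 5/10 and your present 4/8, giving each a control with equal glucose and mannitol replacing 2DG. Count propidium iodide-positive nuclei as a fraction of Hoechst-positive nuclei, and choose a mixture without excess death, most likely 10/20. Exact thresholds are poorly established, so confirm survival beyond 48 hours in independent preparations, and check that NADH/NAD+ falls after about two hours.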